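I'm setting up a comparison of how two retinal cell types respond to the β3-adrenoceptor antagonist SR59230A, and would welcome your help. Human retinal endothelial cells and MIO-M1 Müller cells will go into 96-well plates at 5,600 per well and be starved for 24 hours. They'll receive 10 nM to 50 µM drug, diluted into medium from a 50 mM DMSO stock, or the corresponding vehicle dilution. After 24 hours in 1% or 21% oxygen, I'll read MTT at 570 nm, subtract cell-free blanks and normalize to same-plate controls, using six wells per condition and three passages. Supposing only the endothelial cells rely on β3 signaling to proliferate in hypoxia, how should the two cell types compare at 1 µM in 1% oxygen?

At 1 µM, SR59230A should occupy most β3 receptors, while your 50,000-fold dilution leaves a negligible 0.002% DMSO. The drug discriminates poorly among human β-receptor subtypes, so it will also block β1 and β2 receptors. To erase your contrast, though, the Müller cells would need to depend on those other targets about as much as the endothelial cells depend on β3. With no added agonist, there is little reason to expect that. General toxicity is much more plausible at tens of micromolar.

The amount of growth available to inhibit matters more, because starved cells divide slowly. As a rough illustration, if endothelial controls grow by 30% in 24 hours, complete arrest would give about 77% of control, and halving that growth would give about 88%. The effect would vanish if the controls barely divided, but your premise is that they proliferate. A plate read at dosing would show how large the window is.

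MTT also reflects reducing activity per cell, which varies with cell type and oxygen. Normalizing each cell type to its own hypoxic vehicle wells largely removes those differences. The drug itself would have to shift activity per cell by roughly 10 to 20% to obscure the contrast, which I wouldn't expect at this dose.

Under your supposition, the endothelial cells should show a lower normalized MTT signal than the Müller cells at 1 µM in 1% oxygen. My rough expectation is 75 to 90% of vehicle for the endothelial cells, with MIO-M1 staying near 100%. That pattern would fit endothelial β3 dependence, although this drug alone would not identify the receptor subtype.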